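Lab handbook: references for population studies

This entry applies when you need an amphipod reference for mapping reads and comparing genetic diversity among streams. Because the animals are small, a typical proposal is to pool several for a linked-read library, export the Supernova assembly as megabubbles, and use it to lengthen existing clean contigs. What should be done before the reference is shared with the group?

The pooled megabubbles guide is the warning sign, because it carries alternative haplotypes in one file. Used with SSPACE-LongRead, such a guide falsely duplicates most BUSCO genes in one weevil species. The extent in amphipods may differ, so follow these steps.

1. Sequence one animal and use one pseudohap2 file as the reference. This is much less redundant than megabubbles and keeps BUSCO completeness.
2. Check for duplicated BUSCOs, half-depth regions and length above that animal's k-mer estimate, because allelic copies can persist.
3. If they do, run Purge Haplotigs and repeat step 2 to confirm their removal.
4. After any scaffolding, compare duplication and length across inputs and output, leaving out pieces under 250 bp, because clean inputs do not guarantee a clean product. Accept low duplication with a length that fits the estimate.
5. Otherwise, map reads to an assembly carrying each questioned gene once, so that reads from all its copies collect there. Keep duplicates at roughly twice single-copy depth. Ordinary depth indicates false copies, so share the checked pseudo-haplotype instead.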